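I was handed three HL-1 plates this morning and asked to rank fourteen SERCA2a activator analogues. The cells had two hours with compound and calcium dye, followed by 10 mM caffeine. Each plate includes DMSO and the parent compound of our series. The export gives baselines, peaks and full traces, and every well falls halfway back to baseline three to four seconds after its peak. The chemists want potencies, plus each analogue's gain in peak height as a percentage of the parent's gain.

Before scaling to a reference, I need to know that its signal means the same thing as the candidates' signals. That can fail when a compound also slows calcium removal. CDN1163 does this in HL-1 cells after a two-hour incubation, drawing half-decay out to tens of seconds at high doses, possibly through the Na⁺/Ca²⁺ exchanger. Its peak may then overstate the store and make cleaner compounds look weak.

Here, every well has a half-decay of three to four seconds, and that includes DMSO, the parent and the top doses. Clearance has not slowed, so I can use the peaks as my measure of store loading and give the chemists the scale they requested.

I will subtract baseline from peak to get ΔF, then calculate 100 × (analogue ΔF − DMSO ΔF) / (parent ΔF − DMSO ΔF), using each plate's own control means. I will rank by maximal response and EC₅₀, fitting the latter only where there is a plateau. No wells need setting aside for slow decay, and the leaders can go on to routine ATPase confirmation.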